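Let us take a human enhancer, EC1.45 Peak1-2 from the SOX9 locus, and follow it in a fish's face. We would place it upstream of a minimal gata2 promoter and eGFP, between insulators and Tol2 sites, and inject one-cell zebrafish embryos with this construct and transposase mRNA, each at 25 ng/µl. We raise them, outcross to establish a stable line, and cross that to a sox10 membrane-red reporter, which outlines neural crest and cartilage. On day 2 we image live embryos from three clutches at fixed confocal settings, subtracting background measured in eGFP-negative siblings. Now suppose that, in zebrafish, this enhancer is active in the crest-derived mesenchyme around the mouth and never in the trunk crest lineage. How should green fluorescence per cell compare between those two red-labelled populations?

We would expect bright green in the red-labelled mesenchyme around the mouth, and little or none above background in the trunk crest.

Could anything light up the trunk cells anyway? Because eGFP persists for a day or more, a cell can glow after its enhancer has switched off, but we have supposed that this lineage never used the enhancer, so there is no earlier protein to inherit. A neighbouring genomic enhancer might act on the transgene, but it would have to get past the insulators and happen to drive strong expression in trunk crest, which is unlikely. The minimal promoter does little alone, and using a stable line removes the patchy, stray expression of injected embryos. We are also measuring the same protein at the same settings in the same animals, and modest differences in depth or cell size will not erase an on-versus-off contrast.

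So our first reading holds. Green fluorescence per cell should be clearly higher around the mouth, with trunk crest close to the level in eGFP-negative siblings.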